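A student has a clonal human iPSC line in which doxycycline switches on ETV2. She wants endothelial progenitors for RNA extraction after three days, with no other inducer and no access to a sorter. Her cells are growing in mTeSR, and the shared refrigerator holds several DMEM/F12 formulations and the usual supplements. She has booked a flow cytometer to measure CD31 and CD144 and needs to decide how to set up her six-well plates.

**Which medium should carry the doxycycline, and why?**

She should use plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. Advanced DMEM/F12 sounds interchangeable, but it contains insulin, which lowers purity. Medium based on it may convert only about a third of the cells, whereas plain medium can give over 95%. ITS and standard B-27 also supply insulin. Insulin is not the whole explanation, because mTeSR contains it and falls between the two.

**How should she plate and feed?**

She should seed about 2 million single cells per Matrigel-coated well in mTeSR with 10 µM Y-27632. After 24 hours, she confirms near confluence, rinses and starts induction. She renews the induction medium daily and harvests with Accutase at 72 hours. Since evidence covers few lines, she should check her clone at 1, 2 and 3 million per well in three independent runs.

**Why not seed sparsely and let the wells fill?**

Cell numbers fall in plain medium. She must start dense and plan on recovering fewer cells than she plated.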